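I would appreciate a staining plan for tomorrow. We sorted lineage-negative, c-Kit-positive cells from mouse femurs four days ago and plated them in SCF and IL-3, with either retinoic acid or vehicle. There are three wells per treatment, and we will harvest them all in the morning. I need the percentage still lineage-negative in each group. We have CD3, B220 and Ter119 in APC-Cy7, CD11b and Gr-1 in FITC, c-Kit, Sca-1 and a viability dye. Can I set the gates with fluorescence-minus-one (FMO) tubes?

Yes, FMO gates suit this experiment. They become misleading in IL-3 cultures once mast cells have accumulated, because those cells bind antibodies nonspecifically and appear dimly lineage-positive. That becomes a concern at around two weeks and a major one by three to four, when matched isotype controls and heparin are needed. Your cells will have been in culture for only five days, before that population develops. The background you need to account for is autofluorescence and spillover, and an FMO captures both.

1. Harvest each well separately, wash the cells and count them. Put similar numbers in each tube, and reserve some cells from each treatment for controls.
2. Apply the viability dye according to its instructions, and incubate with your usual Fc block.
3. Stain each well's sample with the complete panel at your titrated concentrations. For each treatment, prepare one FMO lacking the APC-Cy7 antibodies and another lacking the FITC antibodies. Separate controls for each treatment allow for any difference in autofluorescence.
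4. Prepare single-stain compensation controls, using the actual APC-Cy7 reagents because tandem dyes vary between lots. Stain a little fresh marrow too, if available, to show that the cocktail detects true positives.
5. Acquire everything with the same settings. Apply compensation, and exclude debris, doublets and dead cells.
6. Place each lineage boundary at the upper edge of the corresponding FMO distribution. Use one rule throughout, such as the 99.5th percentile, and copy the gates to the fully stained samples from that treatment.
7. Divide the number of cells below both boundaries by the number of live single cells, and multiply by 100. Report the value for every well, along with the mean and spread for each treatment.

You can read staining above those boundaries as lineage marker expression in the usual way and compare retinoic acid with vehicle directly.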